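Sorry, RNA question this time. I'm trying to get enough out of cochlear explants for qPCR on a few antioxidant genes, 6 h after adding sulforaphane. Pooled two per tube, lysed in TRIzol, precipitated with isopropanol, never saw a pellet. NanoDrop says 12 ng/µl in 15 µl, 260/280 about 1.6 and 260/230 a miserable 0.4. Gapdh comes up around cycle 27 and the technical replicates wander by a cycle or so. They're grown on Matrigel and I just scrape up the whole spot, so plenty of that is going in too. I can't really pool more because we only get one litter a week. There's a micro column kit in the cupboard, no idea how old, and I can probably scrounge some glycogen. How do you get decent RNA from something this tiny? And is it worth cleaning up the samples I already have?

I'd switch to the micro columns and leave the Matrigel behind. Two explants should be plenty. You're probably losing RNA during precipitation, and those ratios suggest phenol and guanidine carryover, which inflates the NanoDrop reading and can inhibit the enzymes.

1. Test the kit on spare tissue. Old columns usually work, but warm any crystals back into solution and check that the wash buffer has had ethanol added and hasn't evaporated.
2. Rinse the explants in cold PBS and lift them off with fine forceps.
3. Transfer immediately into the kit's lysis buffer, typically 350 µl with 1% beta-mercaptoethanol. Vortex for a minute and pass through a fine needle. Lysates keep at −80 °C, so you can extract several litters together.
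4. Add carrier RNA if supplied, treat with DNase on the column, and spin the membrane thoroughly dry. Elute in about 14 µl.
5. Quantify by fluorescence if possible, and reverse transcribe most of the eluate, matching input across samples. Dilute the cDNA fivefold and pipette at least 2 µl per well.

If the kit fails, use 500 µl TRIzol, repeat the chloroform extraction, and add 10 to 20 µg RNase-free glycogen to the aqueous phase before the isopropanol. That should give you a visible pellet. Wash it twice in 75% ethanol.

Your existing samples are worth one cleanup attempt. Bring each to 100 µl with water, add glycogen, 10 µl of 3 M sodium acetate at pH 5.2 and 300 µl ethanol, and leave overnight at −20 °C. Spin cold at full speed for 30 minutes, wash twice and resuspend in 10 µl. Treat the results as pilot data.

First, though, run your current cDNA neat and diluted fivefold. Gapdh should shift about 2.3 cycles. Much less indicates inhibition, while a normal shift points to low input, with pipetting or evaporation explaining the scatter. Include Nqo1 as a positive control for induction, and a second reference gene such as Rplp0.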